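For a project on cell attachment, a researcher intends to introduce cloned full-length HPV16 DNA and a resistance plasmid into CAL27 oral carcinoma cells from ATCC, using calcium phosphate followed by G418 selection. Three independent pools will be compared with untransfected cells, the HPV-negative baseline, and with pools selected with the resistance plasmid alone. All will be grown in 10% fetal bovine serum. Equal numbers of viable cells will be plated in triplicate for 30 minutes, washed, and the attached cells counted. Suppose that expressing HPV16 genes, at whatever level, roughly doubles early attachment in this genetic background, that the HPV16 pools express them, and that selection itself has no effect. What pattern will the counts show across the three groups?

Calcium phosphate carries DNA into cells as a fine precipitate, and cells that take up the resistance plasmid usually take up the accompanying DNA too. G418 then leaves a pool of stable transfectants, which averages over many integration sites. The resistance-only pools undergo the same treatment without receiving viral genes. Plating equal numbers of viable cells for just 30 minutes measures how readily they attach, since there is too little time for differences in growth to affect the counts.

The comparison would lose its contrast if the parental cells already expressed HPV16, as some head and neck carcinoma lines do, because any level of expression is assumed to give the full effect. However, CAL27 is an established HPV-negative line, and these cells come from an authenticated source. The untransfected cells are therefore a sound negative baseline.

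**The HPV16 pools will give roughly twice as many attached cells as either control, and the two controls will be about equal.** With untransfected cells set to 1, the resistance-only pools will be near 1 and the HPV16 pools near 2. All three HPV16 pools should show the increase even if their expression levels differ, with ordinary scatter from plating and washing. The match between the controls reflects the lack of a selection effect, and the increase over the resistance-only pools is the effect of the HPV16 genes.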